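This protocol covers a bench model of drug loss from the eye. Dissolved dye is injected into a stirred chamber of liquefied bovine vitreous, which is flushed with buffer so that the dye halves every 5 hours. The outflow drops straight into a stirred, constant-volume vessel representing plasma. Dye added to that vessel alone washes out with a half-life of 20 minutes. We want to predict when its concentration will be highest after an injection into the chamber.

The natural first choice is direct first-order transfer, and we will use it. In living eyes, a slow stage between vitreous and blood can delay the peak and require a transit compartment, although findings are mixed and need checking against plasma samples. Our outflow enters the vessel immediately, leaving nowhere for dye to wait.

With k1 = 0.139 and ke = 2.08 per hour, Tmax = ln(ke/k1)/(ke − k1), or about 1.4 hours. We will verify this by sampling every 15 minutes for 3 hours, then periodically through 30 hours.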